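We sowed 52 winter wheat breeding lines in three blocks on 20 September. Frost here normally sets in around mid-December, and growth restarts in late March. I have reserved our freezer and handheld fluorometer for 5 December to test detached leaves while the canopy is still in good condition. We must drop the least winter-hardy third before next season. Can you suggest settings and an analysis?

Move that reservation to February. Readings taken before sustained frost relate only weakly to survival, so you could discard good lines. Late sampling keeps its advantage even when you pick only intact leaves.

Bag ten such leaves per line with ice, covering all blocks. Program a dark run from 0 to −18 °C, a four-hour hold and a thaw to 2 °C, with both ramps at 1.5 °C per hour. Allow 30 minutes of room-temperature darkness, then flash to saturation for Fo, F300 (300 µs), FJ (2 ms) and Fm.

Your spreadsheet needs VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Keep lines high in TRo/CS = Fo(1 − Fo/Fm), ETo/CS = TRo/CS × (1 − VJ), RC/CSo = TRo/CS × VJ/Mo and RC/CSm = RC/CSo × Fm/Fo.

Before culling, confirm that each correlates negatively with dissipation, Fo − TRo/CS, across the 52 means. Any positive sign calls for another collection before growth restarts. Passing is no guarantee, so settle important cases with regrowth tests.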